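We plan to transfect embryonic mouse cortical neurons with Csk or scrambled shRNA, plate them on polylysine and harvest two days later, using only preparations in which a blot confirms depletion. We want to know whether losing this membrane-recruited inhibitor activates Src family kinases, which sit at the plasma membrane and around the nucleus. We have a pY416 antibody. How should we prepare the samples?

Poor knockdown is the usual worry, but your Csk blot covers that. I would think more about the fact that your regulator reaches only some of its targets. Whenever responding and unresponsive parts go into one measurement, a strong change comes out looking weak. Bacteria near an inhibitory antibiotic dose are an example: some cells' Raman spectra shift one way, some the other and some not at all, so the average can make a susceptible strain look resistant.

Your responsive part is the kinase near the plasma membrane, and perinuclear Fyn probably dilutes its signal. You could wrongly conclude that Csk hardly matters.

In these neurons, whole-lysate pY416 can barely move despite local activation, so capture the surface-associated kinase. Label intact cells with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, and quench with 50 mM glycine. Lyse in 1% Triton X-100 with protease and phosphatase inhibitors. Avoid SDS, because the kinases must stay attached to labeled proteins. Save some input, pull down with streptavidin, and compare the ratio of pull-down to input pY416 between paired knockdown and scrambled cultures.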